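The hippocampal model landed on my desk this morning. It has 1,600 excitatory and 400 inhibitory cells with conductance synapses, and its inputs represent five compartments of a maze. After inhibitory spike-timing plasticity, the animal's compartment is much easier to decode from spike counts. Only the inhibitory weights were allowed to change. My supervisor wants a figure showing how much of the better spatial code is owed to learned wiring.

What changed during training? Inhibition became tailored to individual cells, but its average probably moved too. A shuffle keeps that average while handing some strongly driven cells weak inhibition. It could perform worse than the naive model and make wiring seem to explain more than the whole gain.

The figure therefore needs a random, untrained network at the final balance. Because excitation, decay times and potentials are fixed, the scaling factor is simply the final mean inhibitory weight over the initial mean. I will apply it to inhibitory weights newly drawn from the initialization distribution, retain the maze inputs, and freeze everything. If firing rates, interval variability or correlations disagree with the trained model's, I will tune the factor on those measures.

I will plot held-out accuracy across seeds for naive, trained, rescaled and shuffled networks, each with a refitted decoder. The trained-minus-rescaled gap, divided by the total gain, is what balance leaves unexplained. It may be tiny. I have little evidence that this would extend to remembering routes, so that needs its own comparison.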